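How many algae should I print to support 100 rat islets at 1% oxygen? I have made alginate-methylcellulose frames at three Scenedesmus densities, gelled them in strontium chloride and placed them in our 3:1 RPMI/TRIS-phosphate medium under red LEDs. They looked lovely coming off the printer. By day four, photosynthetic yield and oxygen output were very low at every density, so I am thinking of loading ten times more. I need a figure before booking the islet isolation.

Hold off on choosing a density, because those readings may come from dying algae. Yield measures photosynthetic efficiency, so poor values at every loading point towards poor health. Your direct move from strontium into the RPMI mixture can cause just this delayed decline, and extra cells would face the same treatment.

Reprint the series. After ten minutes in 70 mM SrCl₂, draw off the solution and at once flood the frames with TRIS-phosphate (TP), made with 0.75 g/L sodium nitrate replacing ammonium chloride. Leave them covered for a full five minutes before changing to co-culture medium. Merely rinsing will save little activity.

This remedy rests on a single strain, so include some frames handled your old way and some grown in TP throughout. Record yield and dissolved oxygen after one, four and seven days, allowing four to seven for treated frames to catch up with the TP controls.

Then take the lowest density that gives adequate oxygen, including early on, into a pilot with islets at 1% oxygen. Confirm by viability staining that the islets tolerate the TP step.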